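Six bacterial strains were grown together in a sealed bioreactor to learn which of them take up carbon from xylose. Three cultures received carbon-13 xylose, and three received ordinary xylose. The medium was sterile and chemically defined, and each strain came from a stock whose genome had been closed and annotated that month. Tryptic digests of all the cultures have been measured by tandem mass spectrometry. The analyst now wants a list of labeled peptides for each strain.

The usual approach is to search all candidate sequences and let decoys control the errors. Its flaw appears when the candidates were predicted from the spectra themselves, so we should trace where ours come from.

A spectrum records a peptide's mass and some of its fragments. Where fragments are missing, several residue orders explain it about equally well. A de novo program chooses whichever fits best, noise included. A wrong variant of the same mass can therefore enter the database, outscore the real peptide and beat the decoys. Deleting that match later does not restore the real one. This is why such predictions need strict filtering before a search, starting at a Casanovo score above 0.99.

That argument requires sequences fitted to the spectra. Here, all six strains have complete genomes, and the medium contributes no other organisms. The candidates come from DNA, independently of any peak, so there are no fitted competitors to remove. The ordinary search is right.

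1. Combine the six complete proteomes with common contaminants, and generate reversed decoys.
2. Search with tryptic cleavage and accept identifications at a 1% false discovery rate.
3. Use the unlabeled cultures for reference identifications, because heavy labeling shifts peptides away from their expected masses. If the labeled runs contain too little unlabeled signal, mix those digests equally with unlabeled peptides and measure them again.
4. Quantify incorporation with MetaProSIP, checking that the controls show natural isotope abundance.
5. Keep labeled peptides found in at least two samples, and assign them by lowest common ancestor, treating leucine and isoleucine as identical.
6. Report a strain as labeled when at least three replicated peptides specific to it support the call.

Pruning these proteomes would risk losing real peptides, so the analyst should search them whole.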